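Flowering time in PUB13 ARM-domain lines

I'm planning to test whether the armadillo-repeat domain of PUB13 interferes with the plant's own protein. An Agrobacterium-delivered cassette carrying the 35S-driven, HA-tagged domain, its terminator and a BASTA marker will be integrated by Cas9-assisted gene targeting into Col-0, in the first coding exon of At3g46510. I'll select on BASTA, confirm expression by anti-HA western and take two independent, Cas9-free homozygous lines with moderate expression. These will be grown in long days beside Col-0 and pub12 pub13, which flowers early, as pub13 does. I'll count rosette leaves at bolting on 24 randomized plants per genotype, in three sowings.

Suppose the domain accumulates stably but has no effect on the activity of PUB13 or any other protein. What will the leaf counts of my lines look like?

The obvious expectation is that an inert domain leaves flowering unchanged, so your lines would bolt with about as many rosette leaves as Col-0, while pub12 pub13 bolts with fewer. That requires the lines to retain a working copy of PUB13.

The insertion site undoes this, because At3g46510 is PUB13 itself. A cassette containing a promoter, terminator and selectable marker in its first coding exon will interrupt the reading frame and almost certainly prevent production of the full-length protein. In homozygous plants, both copies are disrupted. The expressed ARM domain cannot replace them, since it lacks the U-box needed for ubiquitin ligase activity. Your lines will effectively be pub13 mutants that also make a harmless HA-tagged fragment.

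None of the planned checks would expose this. The western confirms only that the fragment accumulates, both independent lines carry the same disruption, and randomization and repeated sowings will just measure its effect more precisely. Resemblance to pub12 pub13 would look like successful dominant-negative interference, although there would be no endogenous PUB13 left to interfere with.

To test your idea, put the cassette at a neutral site, or use several independent conventional T-DNA insertions, and confirm that native PUB13 is intact and normally expressed. Include a control cassette lacking the ARM sequence at the same site, and grow a pub13 single mutant alongside. In that design, an inert domain should give Col-0 leaf counts, and early flowering would support interference.

As currently designed, both lines should flower early, with fewer rosette leaves than Col-0 and counts close to those of a pub13 null mutant. They may approach pub12 pub13, depending on how much PUB12 contributes, even though the domain does nothing.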